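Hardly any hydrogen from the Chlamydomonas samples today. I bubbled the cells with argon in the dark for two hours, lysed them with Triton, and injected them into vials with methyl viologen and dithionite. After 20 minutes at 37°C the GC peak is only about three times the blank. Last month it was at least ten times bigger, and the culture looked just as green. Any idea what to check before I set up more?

My best bet is oxygen, either preventing induction or destroying the hydrogenase after lysis, with spent dithionite a close second. Green colour tells you little about hydrogenase activity. I'd check these in order:

1. Look at the assay vials. They should stay deep blue after the sample goes in and throughout incubation. If they fade, replace the stoppers and make fresh dithionite in anoxic buffer, ideally from a newer bottle. Typical final concentrations are 10 mM methyl viologen and 100 mM dithionite in 100 mM phosphate near pH 7. Check a spare vial's pH, because decomposing dithionite acidifies it.

2. Remove any chance of air exposure during lysis and transfer. The damage is rapid and irreversible, so a blue vial can still contain dead enzyme. Put the Triton in the assay vial, at about 1% final, and inject intact cells with an argon-flushed gastight syringe.

3. Check the induction. Confirm the argon flow, look for loose connections and replace any silicone tubing, which admits oxygen. Use mid-log cells concentrated to roughly 100 to 200 µg chlorophyll per mL, so respiration helps remove traces of oxygen. Older cultures can induce poorly while looking perfectly healthy.

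4. Rule out the measurement. Inject a known hydrogen standard with your usual syringe and compare its area with last month's. This takes minutes, so do it before preparing cells. If it is low, try another syringe and change the inlet septum.

For the next attempt, induce one small batch and sample at two and four hours, using fresh reagents. At each time, compare your usual lysis with lysis inside the vial. Recovery only with in-vial lysis points to handling, recovery only at four hours points to slow induction, and recovery everywhere suggests the old reagents. Shake the vials during incubation and normalise to chlorophyll.

If everything stays low despite blue vials and a good standard, start a fresh culture from your stock plate and try another argon cylinder.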